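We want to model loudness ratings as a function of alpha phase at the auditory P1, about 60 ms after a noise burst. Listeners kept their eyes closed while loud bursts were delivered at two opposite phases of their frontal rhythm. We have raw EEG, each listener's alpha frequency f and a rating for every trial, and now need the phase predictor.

The recording sums rhythm and response, giving the filtered vector z = ±A + E. Zero-phase filtering draws later evoked activity into E. At onset, A can dominate, leaving opposite angles. By P1, E can dominate, so both angles approach arg(E) despite correct targeting, corrupting the predictor.

Therefore, end each raw window at P1. Fourier transform, zero negative frequencies, double positive ones, multiply by a causal 0.75f–1.25f band-pass's complex response, invert, and take the final angle. This mainly reflects prestimulus alpha. Real resetting remains possible, so check whether adding the average response to silent trials reproduces the convergence.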